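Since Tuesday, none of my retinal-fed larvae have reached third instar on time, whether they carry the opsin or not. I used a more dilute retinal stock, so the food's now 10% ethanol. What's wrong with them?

The ethanol is almost certainly the problem. At 10% it delays larval development and kills some animals, regardless of genotype.

Remake the food with a concentrated stock. Using 100 mM all-trans retinal at 1:500 gives 200 µM retinal and just 0.2% ethanol. Stir it in once the food has cooled below about 50 °C, keep it dark, and give no-retinal controls the same amount of ethanol.

Start again with fresh eggs, because even larvae that catch up may behave abnormally. To confirm the cause, run a vial with 10% ethanol alone and one with plain food alongside. If larvae on plain food are late too, check the incubator and base food. If only the new retinal food is slow, recheck your dilution and make fresh stock.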